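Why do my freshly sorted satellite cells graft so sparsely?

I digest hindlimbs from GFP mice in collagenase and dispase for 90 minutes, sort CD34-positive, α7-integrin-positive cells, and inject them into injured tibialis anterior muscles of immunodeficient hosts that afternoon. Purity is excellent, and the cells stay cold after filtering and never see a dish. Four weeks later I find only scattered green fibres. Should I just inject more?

Add 10 µM SB202190 and 2.5 µM SP600125 to your digestion, lysis, staining, sorting and collection buffers, with one-tenth strength at harvest and in washes. These block p38 and JNK, which digestion itself switches on, driving premature activation and death even without culture. Cooling afterwards is too late, and injecting more only adds equally stressed cells.

Also cut digestion to about 40 minutes. At 20 minutes, let fragments settle, move the upper phase into ice-cold buffer containing both inhibitors, and give the remainder fresh digestion solution. Compare with a DMSO-only preparation.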